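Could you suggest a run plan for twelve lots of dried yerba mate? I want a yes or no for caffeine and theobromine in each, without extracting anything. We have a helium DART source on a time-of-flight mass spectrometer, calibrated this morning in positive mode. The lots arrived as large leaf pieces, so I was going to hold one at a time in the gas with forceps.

Enclose the pieces in filter paper. Although easy to grip, bare dried leaves can scorch and shed into the inlet, contaminating it as loose powder would. Paper retains the solids while desorbed compounds pass through.

1. With gloves on, fold a 7 cm qualitative cellulose disc (80 g/m²) in half twice to form a cone.
2. Put 10 mg of leaf in the tip and clamp it shut, without glue or staples.
3. Leave 3 cm between source and inlet. Fix the tip on the gas axis at a repeatable height, with the holder outside the stream.
4. Start with helium at 3 L/min and 350 °C, a 50 V grid and 30 seconds, running an empty cone first.
5. Run one lot in triplicate, adjusting height and temperature until the weaker target consistently exceeds a signal-to-noise ratio of 3. Stay within 400 °C and one minute.
6. After strong samples, repeat the blank and look for particles and scorching.

Paper often costs some sensitivity, so check any important theobromine negative by extraction and LC-MS/MS.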